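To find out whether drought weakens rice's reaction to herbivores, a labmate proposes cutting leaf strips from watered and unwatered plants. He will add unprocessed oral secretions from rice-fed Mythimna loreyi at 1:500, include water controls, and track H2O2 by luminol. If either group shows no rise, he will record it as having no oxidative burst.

That last inference would not hold. These secretions, used crude, weaken luminol's glow even at 1:500, so a burst could go unseen. The water controls carry none of this interference and cannot correct for it.

He should dialyze the secretions using a 3.5 kDa cut-off and treat strips, rested in sterile water, with the retained fraction at a final 1:100. Both groups and their water controls need readings before treatment and at one, three and five hours. I would approve the experiment on that basis, as a test of responses to the high-molecular-weight fraction.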